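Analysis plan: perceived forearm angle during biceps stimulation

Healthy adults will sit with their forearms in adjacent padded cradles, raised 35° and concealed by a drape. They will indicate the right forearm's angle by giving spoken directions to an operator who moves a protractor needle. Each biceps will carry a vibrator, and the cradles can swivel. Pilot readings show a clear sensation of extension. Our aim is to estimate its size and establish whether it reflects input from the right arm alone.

Primary comparison. We will test whether left biceps vibration changes the right arm's illusion, and whether that depends on posture. A spoken response does not exclude the left arm, because the brain seems to compare spindle input from aligned forearms. With adjacent cradles, bilateral vibration should lower the illusion by about a fifth, or 2–3°. We expect little reduction with the left cradle swivelled outward.

Conditions. The right biceps will be vibrated on every main trial. The left will be vibrated or unvibrated, with its forearm parallel or rotated 90° outward, always at 35° elevation. Each condition will occur four times in random order.

Measurement. To equalise spindle history, participants will contract both arms' flexors in the cradles for three seconds at 30–50% effort. They will then give a baseline judgement, followed by another after 30 seconds of ongoing vibration at 75 Hz and about 1 mm. Rests will continue until baselines recover, as the illusion can largely persist 30 seconds after stimulation.

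Analysis. With angles measured above horizontal, we will calculate the following for each participant:

Illusion = baseline − vibrated judgement.

Reduction = mean right-only illusion − mean bilateral illusion.

D = parallel reduction − rotated reduction.

The posture-by-vibration interaction in a repeated-measures ANOVA will test D. We will extend the pilot to estimate its standard deviation and set enrolment to detect 2°.

Supporting checks. Participants will judge the vibrated left arm in each posture. Comparable illusions of around 10° would argue against rotation weakening the stimulus. In separate parallel trials, they will judge the right arm during bilateral vibration, then again after left vibration has stopped or continued for 30 seconds. We predict about 3° more extension after stopping, with continuation serving as the drift control.

Scope. The expected sizes are provisional, having been established only narrowly in young men. Our conclusions will not establish the mechanism or cover intermediate alignments, other muscles, brief stimuli, or visible or moving arms.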